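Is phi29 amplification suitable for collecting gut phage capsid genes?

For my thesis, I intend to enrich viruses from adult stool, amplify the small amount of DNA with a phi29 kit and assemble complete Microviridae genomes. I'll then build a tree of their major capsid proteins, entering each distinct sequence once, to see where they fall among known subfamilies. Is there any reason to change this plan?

A hasty claim that these phages dominate the gut would be the thing to get wrong. Enriched stool can yield about nine-tenths Microviridae reads with phi29 or with single-primer amplification (SISPA), though donor numbers are small and labs' results are mixed. Anyone estimating abundance should check their own extracts by qPCR before and after amplification.

Your tree counts each sequence once, so read shares never enter it. Phi29 tends to give complete circular genomes, which is just what you need. Keep your kit, apply normal assembly checks and build the tree.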